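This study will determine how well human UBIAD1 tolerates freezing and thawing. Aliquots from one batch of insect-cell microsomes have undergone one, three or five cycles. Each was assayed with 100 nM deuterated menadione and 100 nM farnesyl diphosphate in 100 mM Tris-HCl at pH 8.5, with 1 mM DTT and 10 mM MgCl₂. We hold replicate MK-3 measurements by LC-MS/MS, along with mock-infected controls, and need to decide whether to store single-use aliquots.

The donor throughout is farnesyl diphosphate, for which the customary magnesium supplement is appropriate. Added magnesium becomes a problem when microsomal UBIAD1 makes MK-4 from geranylgeranyl diphosphate. That reaction is strongest without supplementation, while the farnesyl and geranyl reactions are stimulated up to 30 mM. We are neither measuring MK-4 nor ranking donors, so we will keep the buffer and analyze the data normally.

1. We will convert peak areas to MK-3 amounts using the internal standard and calibration curve.
2. We will subtract the mock-infected background and divide by protein mass and incubation time.
3. We will calculate retained activity as the rate after repeated cycles divided by the rate after one cycle, treating separately frozen aliquots as replicates.
4. We will report these ratios with confidence intervals, and adopt single-use storage if activity declines beyond ordinary assay variation.

The report will state the donor and buffer composition. Magnesium responses are not uniform across laboratories, so anyone transferring this assay to another preparation should verify its magnesium and pH optima.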